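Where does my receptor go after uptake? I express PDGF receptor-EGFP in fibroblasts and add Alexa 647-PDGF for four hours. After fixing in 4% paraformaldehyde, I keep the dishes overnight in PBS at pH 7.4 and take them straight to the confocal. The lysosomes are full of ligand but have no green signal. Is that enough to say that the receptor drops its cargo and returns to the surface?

Not yet, because the tag could be there and dark. EGFP's fluorescent fraction is about 1/(1 + 10^(6 − pH)), which is under a tenth at lysosomal pH, while Alexa 647 stays bright. Fixation and a night in PBS do not guarantee that the green signal returns. The key check is to permeabilize at neutral pH.

1. Mark lysosomes with fixable dextran, using a one-hour pulse and a six-hour chase. Repeat the uptake with no-ligand and untransfected controls.
2. Fix duplicate dishes for 15 minutes.
3. Give one set 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature.
4. Image both sets identically in neutral buffer, and compare background-subtracted GFP in dextran-positive spots.

If green appears, the tag arrived and was masked. If it does not, try a receptor antibody and lysosomal protease inhibitors, since saponin cannot restore digested GFP. Write "not detected" and say how the cells were prepared.

Support for this effect is narrow and qualitative, and lingering acid is only a plausible explanation, so keep the untreated set for comparison.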